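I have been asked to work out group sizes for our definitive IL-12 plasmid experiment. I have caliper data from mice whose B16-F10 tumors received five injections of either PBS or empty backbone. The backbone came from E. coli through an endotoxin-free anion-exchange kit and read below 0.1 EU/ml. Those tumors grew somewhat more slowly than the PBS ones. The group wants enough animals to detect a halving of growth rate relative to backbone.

My calculation rests on that backbone curve, and it may be artificially low. Kit DNA can carry a bacterial immunostimulant that Limulus testing misses, so I want it repurified before accepting the delay as CpG background.

I will bring both plasmids to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M, using endotoxin-free reagents. Each gets 0.03 volumes of TE-equilibrated Triton X-114, a vortex, 15 minutes on ice and ten at 37°C. After two minutes at 400 × g at room temperature, I keep the upper phase. Following three extractions, I precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol and redissolve in TE.

The evidence for this is thin, so I need pilot growth curves for PBS, kit backbone and extracted backbone from one batch, matched for dose and supercoiling. If the delay vanishes, contamination is the likely cause. If it stays, I will look into DNA sensing. Either way, the extracted backbone supplies the growth rate and variance for my calculation.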